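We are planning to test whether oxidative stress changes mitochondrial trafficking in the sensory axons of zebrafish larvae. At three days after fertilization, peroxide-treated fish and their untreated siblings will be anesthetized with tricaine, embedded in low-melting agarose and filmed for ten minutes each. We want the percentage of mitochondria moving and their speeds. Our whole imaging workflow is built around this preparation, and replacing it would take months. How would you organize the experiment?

First find out whether your anesthetic alters the readout. In the posterior touch neurons of fourth-stage C. elegans larvae, 3 mM levamisole about doubles the moving fraction relative to drug-free membrane restraint. Tricaine in fish need not behave that way, but a small pilot is worth doing before you either trust the preparation or spend months replacing it. Your sibling controls cannot settle the matter, since they are anesthetized too.

1. Fix the tricaine concentration and the interval from exposure to filming for all anesthetized groups. Never combine movies made with and without it.

2. Set up three pilot groups of about 15 stage-matched larvae, within your animal welfare approval. Put two groups in identical agarose mounts, one with tricaine and one without. Hold the third without drug in the lightest restraint that allows tracking.

3. Film the same axonal region throughout, and choose one threshold for calling a mitochondrion mobile. Confirm in every group that jitter stays below it, because a twitch can pass for transport. Check also that small, dim mitochondria are equally visible.

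4. Code the files and score them blind. For each fish, calculate moving fraction = number moving / total number. Measure anterograde and retrograde speeds separately.

5. Compare the two identically mounted groups to isolate the drug's effect. Then compare the two drug-free groups to see what restraint does.

6. If restraint shifts the fraction or the speeds, confine the fish as lightly as you can, and present neither value as that of a freely swimming animal.

Let the drug comparison choose the preparation for your peroxide experiment. If tricaine shifts either moving fraction or speed, film both stressed and control fish without it, under matching restraint. If both measures hold steady, keep your current workflow with dose and timing matched.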